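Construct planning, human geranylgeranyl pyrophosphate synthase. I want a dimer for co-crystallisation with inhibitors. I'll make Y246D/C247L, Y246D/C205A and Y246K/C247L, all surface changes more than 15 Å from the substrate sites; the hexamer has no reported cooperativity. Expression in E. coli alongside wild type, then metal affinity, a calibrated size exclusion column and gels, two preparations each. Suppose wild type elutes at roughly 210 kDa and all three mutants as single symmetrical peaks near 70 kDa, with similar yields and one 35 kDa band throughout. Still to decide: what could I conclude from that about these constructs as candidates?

If these constructs eventually let you down despite clean columns and gels, the likeliest unseen step would be that splitting the hexamer also disturbed the active site. Neither method reports on catalysis or ligand binding, so you could end up crystallising a poor stand-in for the enzyme. For that to happen, though, the surface substitutions would have to transmit a substantial change over more than 15 Å, or the pocket would have to depend heavily on neighbouring dimers. Each subunit carries its own catalytic machinery, related prenyltransferases work as dimers, and there is no reported cooperativity to suggest strong coupling. A modest kinetic shift is possible, but serious impairment is unlikely.

The other route to failure is that the 70 kDa peak is something other than the native dimer, since size exclusion responds to shape as well as mass. An expanded monomer would have to run at twice its true mass in all three mutants while still giving normal yields and a symmetrical peak. That is much less plausible than loss of the contacts between dimers, especially with wild type running as expected on the same column. The single 35 kDa band also argues against appreciable proteolysis.

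You could therefore conclude that all three mutants behave as soluble, homogeneous dimers under your purification conditions, that the substitutions disrupt hexamer assembly without an evident cost in expression, and that all three are reasonable candidates for co-crystallisation. I would expect them to retain activity and inhibitor binding, although these data don't demonstrate that or rank the three. As you move on, compare turnover of FPP and IPP and the potency of one reference inhibitor with wild type, use thermal stability and behaviour at crystallisation concentration to choose a lead, and start screening.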